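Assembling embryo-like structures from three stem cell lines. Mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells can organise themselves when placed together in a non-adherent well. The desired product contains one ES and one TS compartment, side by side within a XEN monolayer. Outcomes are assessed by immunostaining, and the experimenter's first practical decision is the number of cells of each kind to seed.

Although a generous supply of XEN might seem to ensure a good covering, XEN and TS compete for the same ES surface, and XEN binds it more tightly. About five XEN cells cannot cover a small ES cluster, so TS attaches and XEN afterwards spreads over both. About ten can envelop ES and leave TS outside. The same adhesion preferences thus yield different structures. Because mobility falls within about 24 hours, the error tends to persist.

Begin by ranking adhesion between unlike cells. The expected order is XEN–ES, then ES–TS, then XEN–TS. Confirm it in doublets after an hour together, taking larger contact angles to suggest stronger adhesion. Wherever a required contact is weaker than its rival, keep the rival cell type too scarce to cover their shared partner.

Seed five or six ES, twelve to sixteen TS and four or five XEN cells per well, then titrate XEN with the others fixed. Repeat after any change in ES number or cell size, since the limit probably follows ES surface area.

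Stain all three lineages on days 1 and 3. On day 1, partial XEN coverage confined to ES is normal, while complete enclosure suggests excess. Score direct ES–TS contact and what the XEN layer surrounds, because continuity alone proves little. Adopt a dose that maintains contact and covers both compartments by day 3.

Expect only about one wild-type structure in seven to be correct. Split compartments are a separate fault associated with variable cadherin expression. Overexpressing E-cadherin in ES and P-cadherin in TS can raise yield two- to threefold, but cadherin overexpression in XEN causes missorting.

The dose effect has little quantitative support, and laboratories' results are mixed, so confirm it by counting outcomes across your titration. Random loading gives a mixture at every dose. Retest for staggered addition, induced endoderm or a different adhesion ranking.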